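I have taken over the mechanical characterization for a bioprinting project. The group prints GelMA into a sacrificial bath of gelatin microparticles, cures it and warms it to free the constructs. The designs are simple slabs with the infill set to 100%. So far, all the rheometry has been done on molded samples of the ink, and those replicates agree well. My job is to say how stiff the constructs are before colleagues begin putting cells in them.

My first instinct is to take the molded value and allow a little for dilution and voids, which would make the prints about three times softer. That would probably leave me much too high. GelMA made this way can lose over an order of magnitude in storage modulus, enough to outweigh a change of supplier or functionalization. The likely explanation is that gelatin particles mix into the ink and leave holes when warmed. A filled toolpath cannot rule that out.

For now, I will give my colleagues the cast G′ divided by 15–20, with a warning that it is a rough magnitude and the truth may be lower. Support for that divisor is limited to thin slabs of highly functionalized 10% GelMA in one fine-particle bath, so I need our own number.

To get it, I will cast and print from one ink preparation, remove the bath and cut 8 mm discs. Both sets will go between sandpaper-covered parallel plates at 37 °C, with 1% strain at 0.1 rad/s. I will do about three separate print runs and note the pressure each time. Our tidy cast replicates would give me false confidence about the spread.

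I also want swelling ratios, calculated as wet mass over freeze-dried mass after a day at 37 °C. I will use our actual medium because phosphate-buffered saline can overstate swelling. If prints swell around twice as much, that supports severe softening. It cannot replace rheometry, because scaling with concentration squared would suggest just a fourfold drop.

Once I have the measured modulus ratio, I will use it until the lot, supplier or bath changes, and then recheck. I will reserve constructs for testing during culture too, since strong cell growth can soften them within a week. My report will specify that these bulk values may differ from what a cell feels locally.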